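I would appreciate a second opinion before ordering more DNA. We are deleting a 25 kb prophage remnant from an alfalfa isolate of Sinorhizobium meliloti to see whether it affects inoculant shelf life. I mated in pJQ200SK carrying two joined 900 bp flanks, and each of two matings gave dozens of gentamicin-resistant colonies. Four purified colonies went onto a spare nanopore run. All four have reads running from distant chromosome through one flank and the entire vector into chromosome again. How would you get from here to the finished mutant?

Keep your construct and proceed to sucrose counterselection. The only DNA you might need is a pair of checking primers.

A new isolate calls for a different donor when the suicide vector never achieves its first crossover. Resistant colonies are then just background, and no amount of sucrose screening will produce a deletion. A replicating donor with separately marked cassette and backbone is useful in that situation. Your reads, however, show the vector physically inserted at the target in every clone examined, so this strain integrates it readily.

1. Freeze all four integrants, and continue with at least two, preferably from different matings.
2. Spot them and the parent on medium with and without 5% sucrose. The integrants should plate much less efficiently on sucrose, showing that sacB works.
3. Grow each overnight in TY without gentamicin at 28°C, allowing cells that undergo a second crossover to accumulate.
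4. Spread serial dilutions on TY with 5% sucrose and incubate for three to four days.
5. Patch a few dozen survivors with and without gentamicin. Discard resistant ones, which probably retain the vector with an inactive sacB.
6. Test the sensitive colonies with primers beyond both flanks. The deletion should give a product of about 2 kb, whereas the intact region is too long for routine PCR. Include a reaction internal to the prophage and use the parent as a control.
7. Restreak colonies that have the deletion band and lack the internal band. Sequence their genomes, checking that both symbiotic megaplasmids remain intact.
8. Confirm nodulation, then compare independent mutants with the parent in your storage assay.

Expect some wild-type colonies at step 6, because excision through the flank used for entry restores the original chromosome. Excision through the other flank gives your deletion, with no marker or scar to remove.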